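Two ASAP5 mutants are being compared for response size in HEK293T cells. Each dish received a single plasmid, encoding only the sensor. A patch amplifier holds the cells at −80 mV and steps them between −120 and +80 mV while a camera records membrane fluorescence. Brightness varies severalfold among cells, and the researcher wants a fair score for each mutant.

Background-subtracted fluorescence is F(V) = N·f(V), where N reflects sensor abundance and f is brightness per molecule. Division cancels N:

S = [F(−120) − F(+80)]/F(−120) = 1 − f(+80)/f(−120).

Coexpressed Kir2.1 would change f itself, reducing its span even without conducting and displacing its midpoint positively. S would then depend on channel level and each mutant's susceptibility.

These cells received only the sensor, and the amplifier sets their voltage, so no such dependence enters. Calculate S for each cell, average by mutant, and compare the means with their confidence intervals.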